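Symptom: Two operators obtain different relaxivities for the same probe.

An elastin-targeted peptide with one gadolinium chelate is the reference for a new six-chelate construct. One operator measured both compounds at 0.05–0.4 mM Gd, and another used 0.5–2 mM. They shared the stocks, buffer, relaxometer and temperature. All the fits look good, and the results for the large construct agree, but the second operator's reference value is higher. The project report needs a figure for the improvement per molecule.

Likely cause: The reference may have no single relaxivity. Small peptide conjugates, including hydrophilic ones, can gather into assemblies that rotate more slowly and relax water more efficiently. Across a hundredfold concentration range, r1 can roughly double. Each operator's narrow window can nevertheless appear linear, and averaging their slopes will not recover the dilute value.

Remedy: Confirm the Gd content of the stocks, then make one series per compound at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, omitting any level that will not dissolve. Convert every reading into its own relaxivity, with T1 in seconds and c in mM Gd:

r1(c) = [1/T1(c) − 1/T1(buffer)]/c

Prepare the blank and the lowest levels several times. The probe contributes only about a quarter of the total rate at 0.02 mM, and any offset in the blank produces an artifact that scales as 1/c.

Display the results with error bars on a logarithmic concentration axis. Accept an ordinary slope only for a compound whose values are level. Where they rise, report the whole curve and label each quoted value with its concentration. Take the low plateau as the unassociated value. If r1 is still falling at the last reliable dilution, call that value a probable upper bound.

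To obtain the improvement, divide six times the construct's r1 by the reference's r1, using values as close as possible to the expected tissue concentrations.

Confirmation: If equipment permits, measure the concentrated reference at several fields. Even a slight hump around 40 MHz points toward slow assemblies. The large construct may lack one if its chelates move on flexible linkers.

Cautions: Support for this cause comes from relaxation behavior in few peptides, without direct sizing, so let each compound's curve decide. The resulting ratio applies in buffer and does not establish performance on elastin or in tissue.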